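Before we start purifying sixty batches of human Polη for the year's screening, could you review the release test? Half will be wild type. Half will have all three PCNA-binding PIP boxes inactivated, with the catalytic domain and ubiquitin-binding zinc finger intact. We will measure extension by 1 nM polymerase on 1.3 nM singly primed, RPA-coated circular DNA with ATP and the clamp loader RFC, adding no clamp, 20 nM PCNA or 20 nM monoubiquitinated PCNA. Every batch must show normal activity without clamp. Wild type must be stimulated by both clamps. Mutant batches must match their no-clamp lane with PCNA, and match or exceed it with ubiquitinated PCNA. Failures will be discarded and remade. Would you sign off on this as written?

The number on each release sheet will be extension with a clamp relative to extension without one. To produce it, RFC must load the clamp, the polymerase must reach the primer end, and synthesis must follow. PIP binding affects that ratio, but so does anything else that changes access to the primer.

Could the mutations damage catalysis? The no-clamp lane would catch that. Could the zinc finger give the mutant some stimulation by ubiquitinated PCNA? It could, and your rule allows it. Failed loading would make a mutant look suitably unresponsive, but would also abolish wild-type stimulation with the same reagents, so it should be noticed.

That leaves the assumption that a clamp the mutant cannot bind has no effect on it. With ATP present, RFC and PCNA assemble at the very junction the polymerase needs. You have only 1.3 nM of those junctions, with 20 nM clamp to support repeated loading, against 1 nM of a polymerase that I know to dissociate frequently. Wild type can use its PIP boxes to gain a foothold there. The mutant may simply find the site occupied. Having RFC in every lane does not cancel this, because PCNA changes how RFC engages the junction.

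A correctly made mutant could therefore fall below its no-clamp lane with PCNA. Ubiquitin binding might recover some activity, but nothing guarantees recovery to baseline, so both mutant criteria are exposed. I think inhibition is more likely than not, although the clamp could slide clear often enough to make it slight. If it occurs, you would discard up to thirty good batches and get the same result on remaking them, while a batch contaminated with a little wild type might pass.

I would not sign off as written. First run a few independent, sequence-verified preparations of each protein through these exact conditions, within the linear range of extension, and set the acceptance windows from those results. Allow mutant values below the no-clamp lane if that is what the verified protein gives, and then start the sixty batches.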